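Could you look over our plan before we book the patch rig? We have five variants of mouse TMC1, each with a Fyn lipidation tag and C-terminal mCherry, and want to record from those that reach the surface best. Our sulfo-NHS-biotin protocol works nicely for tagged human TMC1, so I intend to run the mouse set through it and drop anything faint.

That could discard good constructs. Tagged mouse TMC1 biotinylates weakly even when it reaches the surface, so the human result does not transfer. Inaccessible lysines are the likely, though untested, cause.

Instead, coexpress EGFP-CAAX and take confocal sections blind, including surface-targeted and ER-retained parents. With fixed thresholding rules, divide each cell's marker intensity in double-positive pixels by all its above-threshold marker intensity. Compare means across independent transfections, trusting only large gaps. Confirm the leaders against the retained parent by blotting isolated plasma membranes, normalized to Na/K-ATPase. Patch those that pass both tests.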